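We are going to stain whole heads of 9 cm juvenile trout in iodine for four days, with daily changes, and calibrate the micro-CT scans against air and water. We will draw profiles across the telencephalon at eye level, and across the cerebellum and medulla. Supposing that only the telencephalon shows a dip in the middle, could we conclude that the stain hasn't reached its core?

One of your profiles differs from the others in running close to two powerful X-ray absorbers. Such objects deplete the low-energy part of the beam, so that the space between them tends to reconstruct darker than it really is. A trough can therefore originate outside the tissue where it appears.

The absorbers here are the iodine-laden lenses. Your dip could reflect understaining or the distribution of myelin, but it could also be beam hardening, whose size here is unknown. Air and water references rescale the whole image and cannot repair one patch. If you blamed penetration and stained for longer, you could overstain a forebrain that was already finished.

To make the profile interpretable, remove both lenses before the heads meet iodine. Enter through a small cut at the edge of each cornea, release the suspensory ligament and lens muscle, and withdraw the lens gently, keeping the eye cup in its socket. Leave the skull intact, as 50 mL of 1% iodine and 2% potassium iodide, renewed daily, reaches the brain of a fish this size within days. Scan at every renewal. With the lenses gone, a dip that fills in over successive days would be good evidence that the core was still taking up stain.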